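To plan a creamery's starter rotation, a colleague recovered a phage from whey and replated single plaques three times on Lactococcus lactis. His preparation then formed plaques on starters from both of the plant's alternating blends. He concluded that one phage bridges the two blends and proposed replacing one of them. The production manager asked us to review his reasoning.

Plaques appear on a starter whenever a preparation contains some phage able to multiply on it. Two phages that share the isolation host may travel together through three replatings, yet differ in which other starters they attack. He has therefore shown that both blends are vulnerable to his preparation, while the single bridging phage remains unproven.

He should have that same preparation sequenced and assembled de novo, then examine each well-covered contig, including questionable joins and mixed bases. Electron micrographs of many undamaged particles will show whether heads and complete tails fall into different size classes. With two genomes and two clearly separated tail lengths, he can suggest a pairing by comparing the tail ratio with the ratio of tape measure gene lengths.

The deciding test is genome-specific PCR on plaques from each affected starter, controlled with uninfected lawn because lactococci often carry prophages. Finding the same lone genome across both blends supports his conclusion. Finding different genomes calls for separating, verifying and retesting the phages before redesigning the rotation.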